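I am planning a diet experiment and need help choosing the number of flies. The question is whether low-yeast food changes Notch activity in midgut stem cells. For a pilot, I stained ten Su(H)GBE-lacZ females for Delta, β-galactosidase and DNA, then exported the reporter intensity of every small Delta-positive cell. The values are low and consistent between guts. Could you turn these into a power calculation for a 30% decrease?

Repeat the pilot with E(spl)mβ-lacZ before calculating anything. Stem cells have weak baseline Notch activity, but Su(H)GBE-lacZ leaves them at background. Your mean and variance therefore mostly describe staining noise, and adding flies will not reveal a decrease. The mβ reporter generally gives a faint stem cell signal alongside a much stronger one in enteroblasts.

1. Stain mβ flies together with reporter-free flies, still identifying stem cells by size and Delta.
2. Include mβ flies carrying esg-Gal4, temperature-sensitive Gal80 and Notch RNAi. Move adults from 18°C to 29°C for up to a week, matching controls for temperature and reporter dosage.
3. Measure each stem cell's mean intensity in an eroded three-dimensional mask, and subtract the reporter-free stem cell median.
4. Confirm that knockdown brings these values close to zero.
5. Average the corrected values within each normal gut, and use the variation between guts for your power calculation.

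Define your target as a 30% decrease in reporter signal. Linearity has not been established, so this need not mean 30% less Notch activity.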